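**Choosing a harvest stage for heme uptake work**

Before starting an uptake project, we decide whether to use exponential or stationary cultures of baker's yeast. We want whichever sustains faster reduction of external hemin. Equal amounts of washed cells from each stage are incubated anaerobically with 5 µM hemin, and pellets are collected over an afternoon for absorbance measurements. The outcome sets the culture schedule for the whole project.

The ferrous signal from these pellets comes from hemin reduced during incubation, plus any reduced during extraction. Putting 40% pyridine on cells inflates the latter, probably through membrane damage, and could favor the wrong culture.

1. Use fresh, oxygen-free reagents without ferricyanide in the chamber, because oxidation erases the signal.
2. **Suspend each pellet in 600 µL of 10% pyridine in 0.2 M NaOH for 1–2 minutes.** This releases surface heme gently. Do not sonicate or add beads.
3. Centrifuge immediately at full speed, because the cells must be gone before pyridine increases.
4. Combine 500 µL supernatant, 125 µL PBS and 375 µL of 40% pyridine in 0.2 M NaOH to reach 20% for reading.
5. Seal 900 µL and take four spectra within 15 minutes. Upward drift suggests leakage, and downward drift suggests air.
6. Add 10 µL of 0.5 M dithionite in 0.5 M NaOH and rescan to define complete reduction.
7. Express corrected A557 as a percentage of that value. Choose the stage with the steeper time course, since endpoints include signal present from the start.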